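A sample can contain the very thing that hides it from an assay. I've been reading about seawater surfactants, which are measured with dyes. Negatively charged ones mask positively charged ones, probably by pairing with them, so pooling extracts can erase a signal. What the dye reports depends on the target's company.

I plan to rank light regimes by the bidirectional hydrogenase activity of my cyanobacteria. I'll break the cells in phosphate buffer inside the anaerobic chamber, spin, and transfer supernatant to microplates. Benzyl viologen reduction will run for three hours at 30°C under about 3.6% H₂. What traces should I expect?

My target also arrives in mixed company, which can hold back the reaction that reveals it. Hydrogenase corresponds to the masked surfactant, and small inhibitors or residual oxygen probably to the masking one, though the chemistry differs. I should expect about half the attainable maximal rate and a stall near 30 minutes, which I could wrongly blame on the lighting.

So the chamber alone may not keep the enzyme active. I'll desalt 0.5 mL of supernatant on a 5 mL column equilibrated with 25 mL of anoxic buffer, collecting about 2.5 mL. Separation is only part of this remedy, because desalted extract still fades. I'll therefore dilute to 0.5 mg/mL protein and add fresh reduced glutathione to 2.5 mM, which should keep the traces rising beyond two hours.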